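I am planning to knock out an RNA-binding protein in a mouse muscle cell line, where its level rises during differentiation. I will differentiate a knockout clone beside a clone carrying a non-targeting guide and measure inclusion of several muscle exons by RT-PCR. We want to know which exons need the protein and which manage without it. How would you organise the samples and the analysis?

A knockout comparison tests only as much protein as the control contains. In the B-cell line BCBL-1, induced Cas9-only clones look functional with far less of the viral regulator ORF57 than parental cells. Whether your muscle clone has a similar shortfall is cheap to check.

1. Differentiate the original line alongside both clones.
2. Blot your protein against stepwise dilutions of the original line's lysate, and probe a differentiation marker.
3. Score your exons and several known targets in all three as 100 × inclusion/(inclusion + exclusion).

Follow up only those unchanged exons that matter to your conclusion. A weak control, with the original line alone differing from the knockout, suggests too little protein. Try adding it back in increasing amounts, and adopt a control near the original level if inclusion tracks the dose. A full-strength control, or identical splicing throughout, calls for trying rapid depletion in the original line, in case other factors have taken over in the knockout.

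Conclude that an exon needs little of the protein here only when the control has normal expression, known targets respond and rapid depletion agrees.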